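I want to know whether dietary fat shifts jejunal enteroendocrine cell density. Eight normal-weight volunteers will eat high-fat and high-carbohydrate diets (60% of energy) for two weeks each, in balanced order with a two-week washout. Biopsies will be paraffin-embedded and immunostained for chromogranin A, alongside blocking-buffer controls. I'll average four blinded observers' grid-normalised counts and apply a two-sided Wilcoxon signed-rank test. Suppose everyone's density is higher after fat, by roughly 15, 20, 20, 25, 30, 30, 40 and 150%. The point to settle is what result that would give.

The 150% response stands out, so it is reasonable to ask whether one volunteer could create the apparent effect. That person does pull up the mean increase, which is about 41% with them and 26% without. The signed-rank test, however, uses only the direction and rank of each paired difference. The largest response receives rank eight whether it barely exceeds the next or dwarfs it.

Here all eight differences are positive, so the positive ranks sum to 36 and the negative ranks to zero. Under the null hypothesis there are 256 equally likely assignments of signs, and only two, all positive or all negative, are this extreme. The exact two-sided probability is therefore 2/256. Tied values do not alter this, and neither does ranking absolute differences instead of percentages, because every sign stays the same. Removing the largest responder leaves seven positive differences and a probability of 2/128, or about 0.016, so the finding does not depend on that person.

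Carryover is another possibility, since some enteroendocrine cells outlive the surrounding epithelium, which renews in roughly three to five days. However, four weeks separate the end-of-diet biopsies, and the order is balanced. A lingering effect of fat would tend to shrink the difference in those who ate it first, while a simple time trend would push the two order groups in opposite directions. Neither readily explains an increase in everyone.

The result would be a significant increase, with W = 0 and an exact two-sided p = 0.0078, the smallest value attainable with eight pairs. The median increase of 27.5%, with a range of 15–150%, is the best summary. It would support the conclusion that jejunal chromogranin A-positive cell density is higher after two weeks of the high-fat diet than after the high-carbohydrate diet.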